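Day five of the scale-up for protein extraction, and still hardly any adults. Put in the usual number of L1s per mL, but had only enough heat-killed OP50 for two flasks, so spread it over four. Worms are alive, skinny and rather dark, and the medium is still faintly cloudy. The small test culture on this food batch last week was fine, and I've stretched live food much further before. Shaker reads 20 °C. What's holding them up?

Most likely they've become dauers. You halved the food per worm at the same crowding, and thin, dark larvae fit that well. Live OP50 stretches much further, but heating probably destroys nutrients that larvae need, so a heat-killed batch that works at full ration can cause arrest at half. The faint cloudiness doesn't mean they have enough to grow on.

Put a sample in 1% SDS for 30 minutes, alongside fed worms as a control. Dauers survive, whereas merely underfed larvae die.

If they die, restore the full ration and expect adults in a day or two. If they survive, I'd restart with only as many flasks as you can feed fully, since passing through dauer could alter your protein profile. If that doesn't matter for this prep, pellet them and resuspend in fresh medium with full food. That removes the accumulated pheromone and should give adults in about two days.

The margin may vary between batches, so check that larvae mature in a small culture before cutting the ration again.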